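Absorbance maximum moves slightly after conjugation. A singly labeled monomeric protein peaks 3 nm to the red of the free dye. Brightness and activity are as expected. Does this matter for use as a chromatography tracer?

No, a 3 nm red shift is normal and will not matter for a chromatography tracer. Attaching a dye to a protein changes its local environment, which commonly moves the absorbance maximum by a few nanometers. With one label on a monomer, and the expected brightness and activity, there is nothing to fix.

Set an absorbance detector to the conjugate's measured maximum, or keep your existing fluorescence filters, whose bandwidth will easily cover the shift. The free dye's extinction coefficient is normally adequate for estimating concentration if you use the absorbance at the conjugate's own peak. For accurate recovery measurements, make a short dilution series of the conjugate in running buffer. If you also quantify protein at 280 nm, subtract the dye's contribution there.

What matters more is whether the tracer travels with the unlabeled protein. On your first run, spike a little into unlabeled material and follow both 280 nm and the dye channel, allowing for any delay between detectors. One dye rarely changes size exclusion behavior much, but its charge and hydrophobicity can shift retention on ion exchange, hydrophobic interaction or reversed phase columns. The same run will reveal residual free dye, usually as a late peak on size exclusion, which desalting will remove.

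If you use a pH or solvent gradient, check the signal in the elution buffer before comparing peak areas, particularly with fluorescein, which dims below about pH 7. Otherwise, store aliquots away from light and use the conjugate as it is.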